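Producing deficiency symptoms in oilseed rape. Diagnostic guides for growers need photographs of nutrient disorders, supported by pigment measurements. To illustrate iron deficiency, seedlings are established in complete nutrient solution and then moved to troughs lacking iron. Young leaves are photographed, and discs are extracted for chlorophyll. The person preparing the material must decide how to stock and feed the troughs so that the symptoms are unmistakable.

Dense planting seems sensible, since many roots should remove residual iron quickly. Chlorosis, however, is not a simple gauge of leaf iron. In Arabidopsis, the root's response to deficiency also draws in manganese and zinc, which probably contribute to the loss of colour. Dividing the solution among more plants lessens this uptake and the symptoms with it. Diluting both metals also relieves yellowing, although diluting just one does not appear to.

Begin, therefore, with about 400 ml per seedling, and add troughs when more specimens are needed. Retain the usual Hoagland amounts of manganese, zinc and sulphate, and renew every trough at the same interval. Compare designs by multiplying each metal's concentration by the volume and dividing by the number of plants. Judge success from chlorophyll per area in leaves grown during treatment, against equally spaced plants given iron.

These guidelines rest on limited Arabidopsis evidence. For a larger relative such as rape, test a range of stocking rates first. They should not be assumed to apply to cereals or soil-grown crops.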